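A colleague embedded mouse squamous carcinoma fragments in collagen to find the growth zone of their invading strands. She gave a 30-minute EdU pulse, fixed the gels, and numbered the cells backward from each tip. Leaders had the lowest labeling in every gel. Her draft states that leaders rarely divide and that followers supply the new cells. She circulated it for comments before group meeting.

Her staining locates DNA synthesis, but mitosis comes hours later. In 3D strands, cells can trade places in the meantime, with G2 cells preferentially moving forward. The tip can therefore have the least EdU and the most divisions. Adding two-color FUCCI would not resolve this, because S and G2 share a color.

She should score EdU, phospho-histone H3, Ki-67, and cyclin B1 at each rank, calling a cell G2 when it has cytoplasmic cyclin B1 but no phospho-histone H3. The key plots are G2/S and M/Ki-67. Both should be flat if cells stay put and phase durations are uniform, whereas a climb toward the tip suggests drift.

Next, she should vary the pulse from 15 to 120 minutes and fix at once. With drift, newly labeled G2 cells will resemble the S profile, and older, unlabeled ones will lie ahead.

Labs disagree about how general this behavior is. Before claiming anything about division, she should count divisions per cell-hour at each rank in movies of her own cultures.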